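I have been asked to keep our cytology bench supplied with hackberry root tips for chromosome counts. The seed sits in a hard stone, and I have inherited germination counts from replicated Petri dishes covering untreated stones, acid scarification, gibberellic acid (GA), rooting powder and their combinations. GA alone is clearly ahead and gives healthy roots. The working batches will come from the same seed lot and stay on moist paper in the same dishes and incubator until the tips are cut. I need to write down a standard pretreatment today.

A germination count ranks treatments under the conditions in which the seed was kept. A closed dish holds chemicals and moisture against the stone, whereas a watered pot drains and dries. That may be why GA alone can lead on paper and then fail in soil, while a combination with scarification and rooting powder does the opposite. If these stones were bound for a nursery, I would keep the losing combinations and test them in containers before choosing.

So where will mine germinate? They will be in the same dishes, on the same paper and in the same incubator as the screen, right up to harvest. Nothing gets irrigated or sown in soil. The screen has already measured performance under my production conditions, and a pot trial would answer a question nobody here has.

I will compare germinated stones per stone set out with a binomial model, allowing for variation between dishes, and write up GA alone at the screened dose. Its germination rate will tell me how many stones each batch needs.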